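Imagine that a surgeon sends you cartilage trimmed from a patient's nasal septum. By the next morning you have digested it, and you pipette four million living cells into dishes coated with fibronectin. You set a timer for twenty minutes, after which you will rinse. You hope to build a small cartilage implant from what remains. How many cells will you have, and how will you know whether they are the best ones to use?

Expect around two million. Joint cartilage figures would suggest 400,000, but about half of septal cells can stick, progenitors or otherwise.

Now, save your rinses and some unsorted digest. After culture, all three populations tend to share stem cell markers and grow similarly, and the attached cells haven't outperformed unsorted ones at making matrix. So compare their three-dimensional matrix at equal passage. Include collagens I and II and differentiation, because collagen expression and the unattached cells' potential remain disputed. Results are mixed across laboratories, so test this with several donors yourselves.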